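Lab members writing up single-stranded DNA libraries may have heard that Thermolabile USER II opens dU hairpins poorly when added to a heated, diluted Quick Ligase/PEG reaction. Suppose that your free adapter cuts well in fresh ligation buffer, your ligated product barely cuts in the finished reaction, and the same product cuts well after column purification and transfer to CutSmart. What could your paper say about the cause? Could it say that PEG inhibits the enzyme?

The successful treatment changes several things at once: it removes ligase, removes PEG and replaces the buffer. It cannot identify any one of them as the cause. Write it up as follows.

1. **State the effect plainly.** Free adapter is cut almost completely in fresh, full-strength buffer, while only about a tenth of ligated product is cut after heating to 95°C and twofold dilution. Readers need to know that the usual control can pass while most hairpins stay closed.

2. **Say that the cause is unknown.** Something in the heated ligation may inhibit the enzyme, or half-strength buffer may be unsuitable. Do not name PEG as the culprit, since free adapter cuts well in fresh buffer even with 17.5% PEG 6000. Do not call the product uncleavable either, since it cuts once purified and in CutSmart.

3. **Measure the ligated product.** Ligate a defined-length oligonucleotide under your real conditions, including heating. Split it among direct USER II, direct USER II plus 1× CutSmart, and cleanup followed by digestion in CutSmart. The middle treatment tells you whether the column is needed.

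4. **Use a separate no-enzyme control for each treatment.** Process and load each pair identically on a denaturing gel, so that handling losses cancel. Report 1 − (treated intensity / untreated intensity) for the intact ligated band.

5. **Give the remedy in full, because it works as a whole.** Add 40 µL of water to 10 µL of ligation, purify on an RNA Clean & Concentrator column and elute in 10 µL. Incubate 5 µL with 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL) for 15 minutes at 37°C. Expect about 85% cleavage, with about 10% column loss for picomoles of a roughly 100-nt product.

6. **Name your enzymes and heating step,** since other workflows may differ. Then report your own values, and recommend purification plus CutSmart digestion unless direct addition proved effective.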